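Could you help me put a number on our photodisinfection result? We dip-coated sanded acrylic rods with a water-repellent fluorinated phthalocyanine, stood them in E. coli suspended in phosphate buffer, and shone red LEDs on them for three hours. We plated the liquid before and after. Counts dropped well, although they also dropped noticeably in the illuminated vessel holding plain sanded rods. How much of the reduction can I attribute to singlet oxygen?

Before subtracting anything, run the coated rods in the dark. Your plain rods probably collect cells by adhesion, but a hydrophobic fluorinated coating can almost abolish that loss. Subtracting it would then remove a background your coated vessel never had and understate the killing.

Set up coated and plain rods, each lit and dark, in triplicate, with matching roughness, packing, aeration, temperature and sampling times. For each vessel, calculate L = log10(initial count / final count). Assuming independent losses:

Photosensitized effect = [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)].

The second bracket accounts for damage from light or heat. If it is near zero and the dark coated rods remove hardly any cells, credit essentially the whole reduction to photosensitization and report the plain-rod loss separately.

Evidence for reduced adhesion is limited to liquid counts with one strain and coating, so your own dark run must decide. If it shows substantial loss, or you need to exclude light-induced attachment, recover and plate the attached cells and compare total survivors.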